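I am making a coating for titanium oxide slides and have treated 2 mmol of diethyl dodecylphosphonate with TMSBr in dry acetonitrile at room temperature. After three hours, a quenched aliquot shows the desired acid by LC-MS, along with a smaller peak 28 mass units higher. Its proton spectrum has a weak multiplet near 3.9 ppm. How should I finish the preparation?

Such a peak arises because the two ethyl esters are cleaved in succession, so an early quench gives some monoethyl ester. The released ethyl bromide can cause the same mass increase by alkylating an amine, such as one freed from Boc in the same pot. Your dodecyl compound has no amine or comparable nucleophile, so you need no scavenger. Keep stirring, adding TMSBr if conversion stalls, until the heavier peak disappears. Then evaporate, stir in aqueous methanol for an hour and isolate the acid as usual.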